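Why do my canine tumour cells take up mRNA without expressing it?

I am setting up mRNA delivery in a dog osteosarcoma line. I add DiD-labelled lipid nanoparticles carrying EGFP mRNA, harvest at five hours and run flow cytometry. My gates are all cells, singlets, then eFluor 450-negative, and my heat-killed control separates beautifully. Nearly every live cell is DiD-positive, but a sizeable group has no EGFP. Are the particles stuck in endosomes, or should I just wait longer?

First find out whether those cells are healthy. Within hours, lipid nanoparticles, even empty ones, can create a damaged population with low forward scatter (FSC), nearly normal uptake and almost no expression. eFluor 450 can miss about half of it, whereas propidium iodide (PI) and Annexin V catch essentially all. Your control only shows that the dye detects heat-killed cells.

1. Remove debris and doublets, and compare untreated and treated cells on FSC against side scatter. If a second cloud appears at lower FSC with similar side scatter, gate it separately.
2. Stain an unfixed aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature in the dark. Dilute with binding buffer and acquire without washing. If colours clash, use parallel wells given unlabelled particles with non-fluorescent cargo.
3. Count only stain-negative cells in the main cloud as live. Use eFluor 450 alone only if it agrees with these stains on particle-treated cells.
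4. Back-gate your DiD-positive, EGFP-negative events onto scatter. This is the deciding step. Those in the low-FSC, PI/Annexin-positive population are damaged or dying. Delay and poor escape remain candidates for those in the healthy population.
5. Report frequency, uptake and expression for both populations, so the toxicity stays visible.
6. Repeat at each dose and time with absolute counts. Waiting can seem to help simply because damaged cells disappear.

If d is the damaged fraction of singlets and e is the fraction of singlets your dye removes, damaged cells form (d − e)/(1 − e) of your live gate. If they express nothing, your transfection percentage is too low by that proportion.

The evidence for the dye's shortfall is limited to HeLa cells with eFluor 450 at 1:2,500, so your line may differ. If scatter is unchanged and the stains agree, keep your gates.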